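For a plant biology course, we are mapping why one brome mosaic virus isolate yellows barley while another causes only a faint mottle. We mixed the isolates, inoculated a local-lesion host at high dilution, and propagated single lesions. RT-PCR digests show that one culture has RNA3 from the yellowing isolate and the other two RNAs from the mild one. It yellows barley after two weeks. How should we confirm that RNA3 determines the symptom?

The natural next move is to inoculate more plants and repeat the digests. That would reproduce any error already in the culture. A lesion can start with both versions of an RNA, and uneven amplification or a faint band can conceal one every time. Digests also miss nearly all new mutations.

Instead, sequence the three genomic RNAs from your inoculum, the yellowed leaves and your own parental isolates. Open the chromatograms, since a consensus hides minorities. Two parental bases at several positions along an RNA mean that both versions are there. Run known mixtures to learn how small a share you can see.

Even clean traces leave room for doubt, because a rare variant can take over during two weeks of growth. The most useful test is therefore to pass the culture through single lesions again, then sequence several descendants and score each on barley. Differing symptoms suggest a mixed original.

Matching symptoms could still reflect a shared mutation, so include a separately made reassortant and the reverse combination. RNA3 remains a candidate until yellowing follows it throughout.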